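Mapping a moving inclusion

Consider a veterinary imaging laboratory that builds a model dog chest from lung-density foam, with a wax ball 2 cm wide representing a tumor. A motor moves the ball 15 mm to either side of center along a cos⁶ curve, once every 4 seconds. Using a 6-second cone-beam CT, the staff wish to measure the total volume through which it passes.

Most people would outline the ball and allow a little extra for a faint inhale tail. Here that misses over half the envelope, because briefly visited positions contribute too few views. For this diameter, the outline stays complete through 10 mm amplitude, then drops sharply to about 1.2 times the resting volume from 15 mm onward. Instead, calculate πd³/6 + πd²A/2 for diameter d and amplitude A, giving 13.6 cc, and verify it with a 60-second acquisition. The boundary is known only from limited phantom work, so test several amplitudes in each new model.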